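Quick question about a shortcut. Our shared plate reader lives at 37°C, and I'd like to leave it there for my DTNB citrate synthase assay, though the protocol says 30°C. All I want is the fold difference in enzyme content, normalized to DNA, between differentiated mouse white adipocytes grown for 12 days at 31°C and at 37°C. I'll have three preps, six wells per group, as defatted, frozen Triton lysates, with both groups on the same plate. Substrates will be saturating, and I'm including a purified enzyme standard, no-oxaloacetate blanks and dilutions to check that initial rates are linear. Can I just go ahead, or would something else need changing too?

Running seven degrees warmer will speed up citrate synthase, but both groups contain the same mouse enzyme, measured on the same plate. With saturating substrates, the rate is the amount of active enzyme multiplied by a turnover number, and the temperature effect on that number cancels in the ratio. Growth at 31°C could change how much enzyme the cells make, but I see no reason it would produce an enzyme with a different temperature response.

I wonder whether 37°C would favor the cells grown there. That could matter for intact mitochondria, whose membranes adapt, but freezing and Triton have removed the permeability barriers around this soluble matrix enzyme. Defatting deals with most of the turbidity that might otherwise differ between groups. Thermal inactivation is also unlikely during a short read at the enzyme's physiological temperature.

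Then there is what warmth does to the reagents. Acetyl-CoA and DTNB hydrolyze somewhat faster, lysate thioesterases release more CoA, and DTNB reacts with protein thiols as well as the intended product. All of these occur without oxaloacetate, so the blanks capture them. Oxaloacetate itself decarboxylates faster, but little should disappear over a few minutes from a saturating starting concentration. Faster substrate consumption, or gradual inhibition by DTNB, would appear as curvature or a failure of rates to scale with dilution, and the design already tests for that.

The plate may warm during the first readings, but both groups share that transient, and the linear portion supplies the rate. Evaporation is slight on this timescale. The purified standard experiences the same conditions, and although absolute activities will differ from values at 30°C, only a fold difference is wanted. DNA normalization is independent of the temperature used for the enzyme reaction, and the three preps provide the biological replication.

I find nothing here that turns the warmer assay into a bias between groups. Go ahead at 37°C with the rest of the protocol as planned.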